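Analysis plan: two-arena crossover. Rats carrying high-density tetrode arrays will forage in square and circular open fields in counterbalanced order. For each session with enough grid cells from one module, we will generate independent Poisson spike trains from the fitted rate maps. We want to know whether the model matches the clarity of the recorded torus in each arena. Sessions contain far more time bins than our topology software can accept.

Every dataset will supply two movement subsets: its 15,000 vectors with the highest mean activity, and 15,000 chosen at random. Both are primary. Recordings show their torus in the first and largely lose it in the second, whereas plain Poisson simulations do the reverse. Counterbalancing arenas cannot remove this bias.

A control simulation will receive both rules too. We will multiply all its rates by one shared, rectified sum of cosines with mean one, using the recorded spectral peaks, typically near 4 and 8 Hz. It should follow the recording's pattern.

Each subset will pass through six principal components, density-based reduction to 1,200 points, and persistent homology through H2. A torus requires two long H1 bars and one long H2 bar that coexist and stand out against shuffles.

We will repeat over about 20 simulations and draws, reporting both rules and any reversed ranking within each arena. Failure under the unfavorable rule alone will not count as absence. Evidence on the reversal's size is thin, so we will measure it in these sessions.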